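Protocols timed on quick responders can make slower material look inert. Certain cancer cell lines appear resistant to an MTAP enzyme inhibitor after six days, even at doses that already affect a sensitive line. By twelve days they respond strongly. The early verdict reflects the length of the exposure.

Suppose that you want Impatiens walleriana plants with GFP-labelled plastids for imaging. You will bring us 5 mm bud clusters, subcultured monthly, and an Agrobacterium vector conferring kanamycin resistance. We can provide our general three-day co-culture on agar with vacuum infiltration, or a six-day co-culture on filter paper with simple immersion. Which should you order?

The first service intensifies the treatment but keeps a general-purpose duration, which can end before slow material responds. Your clusters resemble the late cell lines, and co-culture is their exposure, although no shared mechanism is implied. A poor yield could lead you to redesign a perfectly good construct.

Order the second. These clusters transform poorly in two or three days, while six or seven gives expression in around 30%. The cause is unknown, and we would consider vacuum only after trying longer contact. Unlike a drug, the bacteria multiply during the wait, so low moisture is essential. We place ten clusters on paper with about 40 µL of inoculation medium and no agar, then leave them for six days at 24°C in darkness.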